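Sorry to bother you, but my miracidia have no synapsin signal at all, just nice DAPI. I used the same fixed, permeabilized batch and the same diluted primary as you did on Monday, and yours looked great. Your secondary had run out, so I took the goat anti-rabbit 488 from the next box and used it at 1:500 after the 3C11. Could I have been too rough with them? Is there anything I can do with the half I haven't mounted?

It's almost certainly the secondary, and you weren't too rough. 3C11 is a mouse monoclonal, so an anti-rabbit secondary won't detect it. It's an easy mix-up, and the unmounted half should be fine, because the primary should still be bound.

1. Find an anti-mouse IgG secondary, such as goat anti-mouse 488. One labeled H+L is the safe choice, and you can use 488 again because that channel is empty.
2. Wash the miracidia three times for 10 to 15 minutes in our usual wash buffer. Let them settle fully, or spin gently, so you don't lose them.
3. Block for 30 to 60 minutes in the usual block.
4. Add the anti-mouse at 1:500 and leave it overnight at 4 °C in the dark.
5. Wash as usual, refresh the DAPI, and mount a few to check before committing the rest.

Start with the settings from Monday's slide, and look for bright neuropil in the central neural mass. If it's faint or absent, put the remainder back into fresh 3C11 for the usual incubation and repeat the secondary. I'd do that from the outset if they've been sitting in buffer for more than a week or so.

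If we have to order the secondary, keep them at 4 °C in PBS with 0.02% sodium azide, though a neighboring lab can probably spare the couple of microliters you need. Keep the slide you already mounted, too, as it's a useful reference for background fluorescence. And it's no bother at all.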